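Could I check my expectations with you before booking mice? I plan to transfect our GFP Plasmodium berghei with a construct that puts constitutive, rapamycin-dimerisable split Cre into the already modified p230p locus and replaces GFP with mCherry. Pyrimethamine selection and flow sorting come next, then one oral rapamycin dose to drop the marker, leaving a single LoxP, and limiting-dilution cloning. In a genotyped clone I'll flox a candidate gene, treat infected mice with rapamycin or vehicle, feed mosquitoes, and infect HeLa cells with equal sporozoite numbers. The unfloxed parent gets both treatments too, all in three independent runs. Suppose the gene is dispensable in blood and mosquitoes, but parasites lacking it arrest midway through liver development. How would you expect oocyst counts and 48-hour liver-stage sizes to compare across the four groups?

I'd expect similar oocyst counts in all four groups, and small 48-hour liver stages only in the floxed line given rapamycin. The floxed line with vehicle and the parent with either treatment should all make normal, large schizonts.

Rapamycin excises the gene in blood stages, so the deletion is carried into the mosquito. Since the gene isn't needed in either place, oocysts and sporozoites should form normally, with the usual wide scatter between feeds. In HeLa cells the mutants should invade and begin growing, then stall at roughly the size of a 24- to 30-hour parasite while the controls keep expanding. Any that escaped excision would appear as a few full-sized forms in that group.

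Could constant expression of split Cre hold development back by itself? The halves have little activity until rapamycin joins them, and p230p is a standard neutral insertion site. More decisively, all four groups descend from the same clone and carry the same cassette, so any burden would shift them together. It would have to be severe enough to prevent transmission or liver growth to spoil the comparison, and there's no good reason to expect that. The rapamycin-treated parent also covers effects of the drug and of activated Cre.

So I'd book the mice as planned. A size reduction confined to the floxed, rapamycin-treated group across your three runs can be attributed to loss of the gene.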